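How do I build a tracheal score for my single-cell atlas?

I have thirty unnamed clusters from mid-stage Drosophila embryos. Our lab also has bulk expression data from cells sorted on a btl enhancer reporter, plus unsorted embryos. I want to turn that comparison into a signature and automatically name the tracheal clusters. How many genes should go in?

People usually take the top hundred and drop midline genes, but that signature could also score amnioserosa, endoderm and lateral ectoderm as tracheal. The btl enhancer is active in all three, so they enter the sort too, and trachealess may be merely doubled.

Membership matters more than length. Check your bulk ratios for markers of those tissues, then retain only genes whose in situ patterns show trachea without the other labelled tissues. Score clusters with those. For a replacement reference, sort on a narrower, validated label.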